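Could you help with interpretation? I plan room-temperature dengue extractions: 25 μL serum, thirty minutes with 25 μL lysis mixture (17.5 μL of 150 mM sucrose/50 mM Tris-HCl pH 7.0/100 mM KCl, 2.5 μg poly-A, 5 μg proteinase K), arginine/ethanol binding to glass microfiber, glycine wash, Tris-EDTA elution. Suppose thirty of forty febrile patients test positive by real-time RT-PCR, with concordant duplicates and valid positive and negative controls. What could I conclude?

You could conclude that thirty of the forty patients had detectable dengue RNA in their serum, which in a febrile patient is strong evidence of acute dengue infection. That is 75% of the group tested, with a 95% confidence interval of roughly 60–87%.

Concordant duplicates show that the calls are repeatable, clean negative controls argue against contamination, and valid positive controls show that the assay was working.

Because the lysis mixture is mild, it is reasonable to ask whether incubation time affects yield. A very short incubation might leave some virions intact, and a long one might give serum ribonucleases time to attack released RNA. To alter a call, though, the loss would have to push a sample below the detection limit. Your samples all get the same thirty minutes, during which proteinase K digests both viral proteins and nucleases, with carrier RNA present to aid recovery. Acute dengue viraemia is also commonly orders of magnitude above the detection limit, and a twofold loss costs only about one cycle. Above all, poor recovery cannot create a positive result, so it would not put your thirty in doubt. I would keep the incubation as planned.

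Report the other ten as “dengue RNA not detected”. As with any dengue PCR, that wording allows for patients sampled after viraemia has waned, usually about five to seven days into the illness.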